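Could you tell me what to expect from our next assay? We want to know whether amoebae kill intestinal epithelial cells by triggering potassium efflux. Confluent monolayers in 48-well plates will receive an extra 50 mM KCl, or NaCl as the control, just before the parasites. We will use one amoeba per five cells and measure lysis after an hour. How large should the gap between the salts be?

Your only yardstick is a group that also receives a substantial treatment. Whenever such a group moves the outcome in the direction being tested, its contribution is deducted from the answer. RNA interference screens meet this when a supposedly neutral RNA dims the reporter, so that candidates which dim it equally seem to have done nothing.

Your neutral reagent is meant to be NaCl, but in these cells an extra 50 mM prevents most amoebic killing. Nobody is sure why, although effects on channels or osmotic effects are possible. Expect little lysis with either salt, and a gap small enough to persuade you that potassium is nothing special. In fact KCl is roughly three times as potent, but both salts are near their maximum at your dose.

To see that difference, titrate KCl, NaCl and choline chloride in twofold steps from about 1.5 to 50 mM added. Choline also protects, so it needs a full curve. Subtract parasite-free release at each salt dose, and set killing without added salt to 100%. Fit the concentration giving half-maximal inhibition (IC50), then divide each control's value by that of KCl. Ratios reliably above one support selectivity, provided that potassium sulfate, run at half the molarity, shows about the same potency per potassium ion as KCl.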